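The blood-group sugar Lewis b can bind a protein when attached to albumin, yet appear inert when attached to polyacrylamide. The carrier possibly alters access to it. A plate assay built on one carrier can therefore make a protein seem more selective than it is.

Gene reporters can mislead in a similar way. A mutant of the cancer protein EWS/FLI may seem dead on a short DNA repeat but activate the natural promoter around that repeat, perhaps with help from nearby factors. In both cases, one setting is mistaken for all settings.

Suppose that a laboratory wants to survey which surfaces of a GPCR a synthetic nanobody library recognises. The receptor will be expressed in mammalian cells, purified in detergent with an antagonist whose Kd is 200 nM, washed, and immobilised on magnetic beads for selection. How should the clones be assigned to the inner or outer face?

The assignment requires moving a target into a new setting, where any binding that relied on former neighbours may be lost. The receptor corresponds to the sugar or repeat, and its bound ligand to the carrier or flanking promoter. Staining only empty receptors could thus undercount the outer face and inflate the inner one.

Some extracellular nanobodies bind cells only with a particular ligand, often the one washed out after purification. The reason is uncertain. Test every clone on intact cells with vehicle, that antagonist, an agonist and at least two different antagonists.

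Occupancy is L/(L + Kd), so the usual final concentration of 5 µM gives only 96% here, and 99% requires about 20 µM. Preincubate at 40 µM for 30 minutes at 4°C, add an equal volume of nanobody, and maintain 20 µM through acquisition. Assign specific binders in any condition to the outer face, and test the remainder on permeabilized cells.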